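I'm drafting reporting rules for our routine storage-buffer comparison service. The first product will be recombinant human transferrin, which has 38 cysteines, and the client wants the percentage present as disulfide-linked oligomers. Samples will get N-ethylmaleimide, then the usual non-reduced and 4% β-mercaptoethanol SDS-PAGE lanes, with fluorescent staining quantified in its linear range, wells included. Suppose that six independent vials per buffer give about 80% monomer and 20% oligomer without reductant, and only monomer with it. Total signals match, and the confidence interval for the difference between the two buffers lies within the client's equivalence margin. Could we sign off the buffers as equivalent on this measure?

The claim requires that the oligomer signal represents disulfide-linked material present in the vial, and that the comparison is precise enough to exclude a difference that matters to the client.

With 38 cysteines, the first concern is disulfide formation during sample preparation. In native transferrin these residues form 19 disulfides, but a few free thiols on misfolded molecules could initiate exchange once SDS unfolds the protein. That could create similar amounts of oligomer in both sets of samples and make the buffers look falsely alike. However, N-ethylmaleimide is added first, and in the usual excess it caps accessible thiols and remains available for those exposed on unfolding. The protocol already addresses this route.

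The next possibility is that the oligomers are held together by something else. Most noncovalent assemblies dissociate in SDS, while non-reducible covalent crosslinks would persist in mercaptoethanol. Complete conversion to monomer is the expected behavior of disulfide-linked species. The monomer will migrate somewhat more slowly after reduction because its internal disulfides have opened, but that shift does not affect the percentage calculated within the non-reduced lane.

Large aggregates could also escape measurement, or a saturated monomer band could inflate the apparent oligomer fraction. Here the wells are counted, staining is in its linear range, and reduced and non-reduced totals match, leaving little room for either error.

Finally, similar means could conceal an imprecise comparison. Six independent vials per buffer capture variation between vials, and the confidence interval for the difference lies within the client's margin. This is positive evidence of equivalence, which a nonsignificant difference alone would not provide.

Given these results, there is little risk that the assay is hiding a meaningful difference. The buffers can be signed off as equivalent in percentage of disulfide-linked oligomer, about 20% in each, under the storage conditions tested.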